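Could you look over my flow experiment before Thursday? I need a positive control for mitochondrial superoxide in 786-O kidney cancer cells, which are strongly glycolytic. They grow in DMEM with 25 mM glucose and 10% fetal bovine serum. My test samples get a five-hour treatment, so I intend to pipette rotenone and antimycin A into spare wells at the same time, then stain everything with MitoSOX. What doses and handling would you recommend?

Those spare wells will still contain glucose. In glycolytic cells, five hours with both inhibitors may barely move MitoSOX under that condition, even at high doses. Glucose probably keeps ATP and antioxidant NADPH supplied, although that explanation is unproven. Give the inhibitors in glucose-free medium, where they can produce a large rise that neither the drugs nor starvation gives alone.

1. Keep the cells in their usual DMEM until Thursday.
2. Make glucose-free DMEM with normal glutamine and cystine. Use dialyzed serum if you can, since 10% ordinary serum brings in about 0.5 mM glucose.
3. Add 0.5 µM rotenone and 100 µM antimycin A. That is a lot of antimycin, so try 1–10 µM alongside and adopt the lowest dose that works.
4. Aspirate the wells, rinse twice with warm PBS, and apply this medium for 4–6 hours.
5. Stain for 30 minutes with 5 µM MitoSOX, preferably without glucose. Standard HBSS contains it. Reduce the dye if staining appears outside mitochondria.
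6. Wash, include a spectrally compatible viability dye, and promptly record the median fluorescence of live cells.

Experience differs between labs, so make Thursday's run a check of vehicle and inhibitors, each with and without glucose. That will tell you whether your cells need the withdrawal and how large a shift to expect.

Settle on the shortest exposure that gives clear separation. Cells rich in the cystine transporter SLC7A11 can die by disulfidptosis within 4–6 hours of losing glucose, so you may need to stop earlier. Such death does not demonstrate superoxide production. If you need to establish specificity, overexpress mitochondrial superoxide dismutase, SOD2, which should remove most of the induced fluorescence.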